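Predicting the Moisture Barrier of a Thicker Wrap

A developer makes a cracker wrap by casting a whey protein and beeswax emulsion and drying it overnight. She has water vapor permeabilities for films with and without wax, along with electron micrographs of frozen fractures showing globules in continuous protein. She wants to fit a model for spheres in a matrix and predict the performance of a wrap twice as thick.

The choice of model depends on where the wax lies. Fracture micrographs chiefly record relief, so they can show globules while missing wax-rich layers at both faces.

Before fitting, recast the film with Sudan III added to the wax before emulsification. View cross-sections by differential interference contrast at about 200×, using wax-free film to recognize edge effects. Look for red bands along the underside as well as the top. Then survey several fields on each face by scanning electron microscopy at 1000–2500× for crusts or irregular coatings.

If color extends through the thickness and the surfaces agree, a dispersed-sphere model is reasonable. If bands accompany the globules, treat the layers as resistances in series:

L/P = L₁/P₁ + L₂/P₂ + L₃/P₃

Here L is thickness, P is permeability, and the subscripts identify the layers. A thin, continuous waxy band can supply much of the resistance, so doubling the total thickness need not halve moisture transmission. Evidence for overlooked layers is limited, and a thicker casting dries more slowly, so section a stained prototype at the new thickness too.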